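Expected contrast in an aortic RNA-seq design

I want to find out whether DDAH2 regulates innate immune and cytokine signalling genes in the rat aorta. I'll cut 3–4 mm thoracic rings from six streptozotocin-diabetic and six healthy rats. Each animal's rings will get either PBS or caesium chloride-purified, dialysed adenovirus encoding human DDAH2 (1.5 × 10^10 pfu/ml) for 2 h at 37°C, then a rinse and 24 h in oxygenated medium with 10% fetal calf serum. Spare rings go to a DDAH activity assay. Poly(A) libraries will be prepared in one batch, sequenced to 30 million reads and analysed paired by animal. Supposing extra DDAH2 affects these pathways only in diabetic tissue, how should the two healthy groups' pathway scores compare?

Let's write down what separates the two healthy groups. One gets PBS, while the other gets DDAH2 plus adenoviral capsids and DNA. We can predict equal scores only if delivery leaves the pathways we are scoring alone.

Treating adenovirus as a neutral carrier works best in established cell lines, many of which sense foreign DNA poorly, and with readouts unrelated to immunity. Our rings contain primary endothelium, smooth muscle, fibroblasts and resident macrophages, with their sensors intact. Viral entry and DNA detection through cGAS–STING and TLR9 activate interferon and NF-κB responses without any replication. Caesium chloride purification and dialysis remove contaminants, but the particle itself is the stimulus, and rinsing cannot remove what has entered cells.

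Could the effect be too small to matter? If we assume roughly 100 µl per ring and a few hundred thousand cells, we are offering thousands of infectious units per cell. Uptake will be uneven, but exposed cells get a heavy dose, and their cytokines will reach their neighbours. Interferon-stimulated genes should still be raised at 24 hours, probably severalfold, which 30 million reads will readily detect.

We might also worry about inflammation from cutting and serum culture. Both arms share that, so pairing largely removes it, and it is unlikely to saturate the antiviral response. Pairing cannot remove the vector effect, because virus always accompanies DDAH2. The activity assay confirms that the enzyme works but cannot separate the two either.

So we should expect the healthy virus-treated rings to score higher than the healthy PBS rings, with genes such as Mx1, Isg15, Irf7 and Cxcl10 raised, even if DDAH2 does nothing there. We need a particle-matched, identically purified empty or catalytically inactive DDAH2 vector on rings from every animal, since diabetes may alter the antiviral response too. Against that control, healthy scores should be similar, and the diabetes-by-DDAH2 interaction tests our hypothesis.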